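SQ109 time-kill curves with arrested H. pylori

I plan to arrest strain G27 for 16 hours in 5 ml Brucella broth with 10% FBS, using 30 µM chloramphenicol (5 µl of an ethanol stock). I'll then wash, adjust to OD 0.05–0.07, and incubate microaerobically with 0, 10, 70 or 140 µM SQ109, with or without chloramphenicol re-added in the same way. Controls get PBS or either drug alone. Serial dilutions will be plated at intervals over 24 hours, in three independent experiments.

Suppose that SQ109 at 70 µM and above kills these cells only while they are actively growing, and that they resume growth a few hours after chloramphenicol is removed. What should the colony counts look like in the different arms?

Chloramphenicol at 30 µM, about 10 µg/ml, stops protein synthesis and is mainly bacteriostatic, so the cells should enter the assay alive but not growing. What happens next depends on whether the arrest is maintained.

The ethanol carrying the chloramphenicol could confuse this if it slowed or killed the cells itself. However, 5 µl in 5 ml is only 0.1% by volume, roughly a tenth or less of the percent-level concentrations at which ethanol usually inhibits bacteria. The wash removes the first dose, so it does not accumulate, and the chloramphenicol-only control contains the same amount as the combination arms. It will not shape these curves.

Where chloramphenicol is re-added, the cells stay arrested and SQ109 cannot kill them. Dilution and plating then relieve both drugs, allowing survivors to form colonies. Where chloramphenicol is left out, the cells are protected only until they resume growth.

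All arms should therefore start at about the same count, very roughly 10⁷ CFU/ml. The PBS control should lag for a few hours and then rise. Chloramphenicol alone should stay approximately flat, perhaps drifting down modestly by 24 hours, and chloramphenicol with 10, 70 or 140 µM SQ109 should follow that same line. Without chloramphenicol, 10 µM SQ109 is below the stated killing range, so it will probably give little or no killing, with growth that may be slower than in PBS.

The decisive arms are 70 and 140 µM SQ109 without chloramphenicol. Their counts should hold steady for the first few hours and then fall as growth restarts, possibly faster at 140 µM. By 24 hours they should be far below the matching arms kept in chloramphenicol, which should remain near the starting count.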